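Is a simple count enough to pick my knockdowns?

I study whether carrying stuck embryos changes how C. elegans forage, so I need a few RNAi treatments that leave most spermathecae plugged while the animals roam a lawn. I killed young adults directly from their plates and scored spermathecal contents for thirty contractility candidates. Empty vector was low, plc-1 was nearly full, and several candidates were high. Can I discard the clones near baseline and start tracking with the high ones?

Yes, go ahead. You need strong trapping in roaming animals, and your count sampled animals in that very state.

There is a circumstance in which discarding baseline clones would be premature. Someone trying to identify every gene that contributes to spermathecal contraction could lose a real regulator, since a knockdown may leave occupancy unchanged on the plate while causing most transits to fail in an immobilized worm. One untested explanation is that locomotion helps squeeze embryos along. That person should record ovulations in restrained animals before rejecting a candidate.

Your worms will be moving throughout the foraging assay. Whatever assistance movement gives them was also present on the plates you scored, so a clone that traps only on a mounting pad would not supply the plugged animals you need.

Rank the clones by the fraction of spermathecae occupied, confirm your favorites on fresh plates beside empty vector and plc-1, and begin tracking at the age you scored. In your methods, say that the others were omitted because they did not raise occupancy in freely moving adults.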